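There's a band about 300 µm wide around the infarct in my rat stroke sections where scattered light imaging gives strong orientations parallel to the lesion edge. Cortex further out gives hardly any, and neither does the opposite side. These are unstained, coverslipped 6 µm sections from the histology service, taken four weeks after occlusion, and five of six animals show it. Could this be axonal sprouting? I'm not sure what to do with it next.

Sprouting is possible, but a glial scar is more likely. At four weeks, astrocyte processes form a dense band of about this width along the infarct edge, and scattered light reports aligned structures whether or not they are axons. The other candidates are collagen, surviving axons pulled into line as the infarct shrinks, and folds or compression at the edge.

Don't read the blank cortex as a lack of fibers, either. Normal cortex is full of axons, but the service probably dewaxed the sections in xylene before coverslipping, which removes most refractive index contrast and can leave only the densest aligned structures visible.

I would proceed in this order.

1. Inspect the band for folds, lifting and knife marks, and check that it recurs in serial sections. A similar band along tears or other free edges suggests an artifact. Check whether the sixth rat simply had a smaller infarct.
2. Ask the service how the slides were processed and mounted. Assuming they are paraffin, request adjacent sections with the wax left in and no mountant, since these tend to show gray matter fibers better. Scan them as they are, lowering the exposure to avoid saturation. If radial fibers appear in distant and opposite cortex, the preparation was hiding them, and you now have a fair baseline.
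3. Stain for GFAP and neurofilament, ideally on the section you scanned, and use neighbors for myelin basic protein and picrosirius red. If there are no spares, soak off an existing coverslip in xylene.
4. Register the stains to your maps and compare both position and direction, for example with OrientationJ, treating each rat as one observation. A match to GFAP or collagen with few aligned axons indicates scar.
5. If axons do follow the band, add GAP-43 and compare with shams, since the opposite cortex also remodels. Axonal GAP-43 would support sprouting, though a firm claim needs tract tracing in a further cohort.

If you can only order one stain now, make it GFAP.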